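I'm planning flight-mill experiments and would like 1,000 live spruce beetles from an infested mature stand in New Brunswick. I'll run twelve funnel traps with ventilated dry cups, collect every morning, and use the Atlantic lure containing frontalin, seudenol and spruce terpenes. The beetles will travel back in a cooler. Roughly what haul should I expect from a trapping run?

Your supply hangs on how well a packaged scent speaks to one particular population. Insects in different places can produce different mixtures, and a famous ingredient may stay in a commercial formula whether or not it helps locally. The traps still catch something, which hides how much is being missed.

That is probably happening with the Atlantic lure. Expect about 25 beetles per trap or fewer, so no more than about 300 altogether, and you might wrongly decide that the stand cannot support your experiments. The lure also draws the predator Thanasimus dubius, which can eat beetles in dry cups.

Bait instead with MCOL, seudenol and spruce terpenes, leaving frontalin out. This reflects what eastern beetles emit, and gives roughly four to eleven times the catch with far fewer of those predators. Twelve traps might bring 1,100 to 3,400 beetles, about three quarters of them male. Those figures come from very few places, and nobody should assume from them that frontalin itself repels. Order the blend, and use your first collections to decide whether to add traps.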